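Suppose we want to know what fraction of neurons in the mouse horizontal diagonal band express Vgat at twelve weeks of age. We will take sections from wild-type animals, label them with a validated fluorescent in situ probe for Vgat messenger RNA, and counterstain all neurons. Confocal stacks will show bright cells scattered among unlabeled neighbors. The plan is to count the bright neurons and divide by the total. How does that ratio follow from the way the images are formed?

Begin with the event that makes a cell fluoresce, because that determines what a count means.

In a Cre reporter cross, the event is a permanent change in DNA. Let N be the number of neurons sampled, A the number labeled that express the gene now, P the number labeled only through past Cre activity, and L the number labeled through reporter leak or sporadic recombination. The bright fraction is then (A + P + L)/N, which exceeds A/N whenever either extra term is above zero.

Unexpected labeling matters in the mouse basal forebrain, where a Vgat-IRES-Cre cross can mark most cholinergic neurons, probably through transient developmental activity. The support is narrow, coming from a ZsGreen reporter in two regions. Adult virus largely avoids that labeling, and since outcomes vary among labs, users of Cre lines check their animals with ChAT staining.

Now follow the signal in the proposed images. The mice are wild type, and the probe binds RNA that is in the cell when the tissue is collected. There is no Cre to leave a record of earlier expression, so P = 0. There is no reporter to leak or recombine, so L = 0. Every candidate cause of the mismatch drops out, and the bright fraction reduces to A/N. Any neuron that contains Vgat RNA at twelve weeks belongs in the numerator, whatever else it makes, because present expression is what we asked about.

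The calculation is therefore the ordinary one. First, outline the horizontal diagonal band in evenly spaced sections. Second, count all neurons in the sampling frames to obtain N. Third, count the probe-positive neurons in the same frames to obtain A. Finally, compute A/N for each mouse and report the mean across mice as the fraction expressing Vgat at twelve weeks.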